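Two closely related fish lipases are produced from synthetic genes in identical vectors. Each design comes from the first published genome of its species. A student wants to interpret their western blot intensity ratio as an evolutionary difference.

Cells express the recorded sequence, so each yield equals the authentic protein's yield times a factor, e, for record errors. Thus, observed ratio = authentic ratio × e₁/e₂. Matching vectors cannot cancel these factors, and high identity cannot bound them. For RefSeq rhesus lymphocryptovirus gH, a probable in-frame assembly error removing a cysteine near residue 614 puts e far below one.

Compare every lipase residue with independent sequence from the fish. Agreement gives e = 1. Otherwise, build the version that reads and conservation support, and measure e as original yield divided by corrected yield.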